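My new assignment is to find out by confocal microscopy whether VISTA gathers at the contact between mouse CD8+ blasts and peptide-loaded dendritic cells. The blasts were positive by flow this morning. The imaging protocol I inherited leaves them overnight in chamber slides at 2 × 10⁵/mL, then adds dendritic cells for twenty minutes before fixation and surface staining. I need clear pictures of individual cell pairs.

Most people would seed sparsely the night before for clean images. But these blasts lose surface VISTA within a day below roughly 3 × 10⁶/mL, leaving me no T cell signal to locate. I will instead hold them at 6 × 10⁵ per 200 µL in 96-well plates, dilute just before pairing, and fix promptly, since even hours may matter. That threshold is one laboratory's estimate, so I will stain spare blasts against an isotype at fixation. Only if they remain positive can I interpret a contact that lacks VISTA.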